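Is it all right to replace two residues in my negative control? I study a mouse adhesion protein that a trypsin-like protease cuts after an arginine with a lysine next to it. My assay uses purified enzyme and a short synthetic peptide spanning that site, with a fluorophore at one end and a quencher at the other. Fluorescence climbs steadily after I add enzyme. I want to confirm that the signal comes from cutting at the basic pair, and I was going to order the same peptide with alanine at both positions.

A hastily chosen control that kept the lysine could still be cut there, and you might misread its signal as cleavage outside the pair. Your double replacement suits your question.

Changing both residues becomes risky when the altered protein has to do its job in an animal. A knock-in can then behave like a null despite normal expression, localization and dimerization, which spoils a rescue experiment. For that purpose, one starts with glutamine at the mapped arginine alone and compares the animals with substrate and protease knockouts. Your substrate is a short peptide in a well, with no adhesive function to lose, so go ahead in the ordinary way.

1. Order the double alanine peptide with the same length, labels and purity as the original. Check whether it contains any other arginine or lysine that the enzyme could use.

2. Confirm that both peptides dissolve fully, and match their concentrations using the absorbance of the label.

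3. Set up replicate wells of each peptide with and without enzyme, keeping buffer, solvent content and temperature the same. Include the original peptide with enzyme and a suitable inhibitor.

4. Record fluorescence over time and fit the early, linear portion, ideally before about a tenth of the substrate is used.

5. Subtract each peptide's enzyme-free slope from its slope with enzyme. Divide the corrected control slope by the corrected original slope. A value near zero means that the signal depends on the basic pair.

6. Analyze both digests by liquid chromatography and mass spectrometry. The fragment masses will locate the cut in the original. If the control was also cut, they will show where, helping you trace a second site or a contaminating protease.

If the control stays intact and the original yields the expected fragments, you can attribute your signal to cleavage at that site.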